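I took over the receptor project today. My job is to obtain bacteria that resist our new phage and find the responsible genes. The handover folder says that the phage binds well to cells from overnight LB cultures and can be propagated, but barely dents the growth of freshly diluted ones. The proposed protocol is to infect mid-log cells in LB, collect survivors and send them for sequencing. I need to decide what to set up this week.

The binding was measured on overnight cells, but the selection would use exponential ones. The receptor could be plentiful in the first and scarce in the second, as Psl is on *Pseudomonas aeruginosa* PAO1 in LB. If so, I would collect sensitive survivors and miss the rare mutants.

I therefore need conditions in which growing parent cells are cleared. I will inoculate LB and a few alternatives, including acetate minimal medium, at 10⁵ CFU/mL, with and without an equal number of phage. After 24 hours of density readings, I will divide each infected curve's area by its control's and look for a low ratio with visible clearing.

Whichever medium works must stay for precultures, selection, streaking and retesting. I will try this before making a sensitised host, since a changed background can alter which mutants appear.

The link between receptor abundance and killing is only correlational, and other groups have had mixed outcomes. I will check by measuring adsorption to exponential cells in each medium.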